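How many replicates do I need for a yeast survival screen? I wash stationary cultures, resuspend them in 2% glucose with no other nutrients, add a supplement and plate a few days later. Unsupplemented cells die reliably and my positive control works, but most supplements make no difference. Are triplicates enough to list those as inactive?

Add a second glucose concentration before adding replicates. Killing can level off around 10 mM, and your 2% is 110 mM. That excess adds little death but can erase about three logs of rescue. Replicates will simply repeat the miss, and a strong positive control can work despite it.

Expose wild type to 0, 2, 4, 6, 8, 10, 20 and 110 mM, holding culture age, density, temperature and time constant. Screen at the first dose where killing levels off, provided you have not just run out of countable colonies. If titration is impossible, try 1.8 g/L. Keep 2% alongside as the tougher challenge.

Try supplements at about 1, 10 and 110 mM, because poor nitrogen sources may need the most. Limit arginine to 1–10 mM. Include sugar-free controls, but keep supplements that are toxic alone, as they may still protect.

For each glucose level, divide final by starting counts and calculate log10(supplemented survival / unsupplemented survival), with confidence intervals. Until then, your list can only say "no protection detected at 2% glucose."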